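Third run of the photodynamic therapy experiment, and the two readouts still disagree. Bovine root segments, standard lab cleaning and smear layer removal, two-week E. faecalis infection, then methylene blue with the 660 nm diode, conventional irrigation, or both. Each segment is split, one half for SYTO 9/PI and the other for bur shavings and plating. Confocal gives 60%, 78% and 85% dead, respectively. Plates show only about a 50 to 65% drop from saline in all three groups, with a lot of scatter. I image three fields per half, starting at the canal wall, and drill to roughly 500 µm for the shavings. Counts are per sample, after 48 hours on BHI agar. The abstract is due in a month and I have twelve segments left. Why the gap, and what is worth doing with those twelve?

If your irrigation or cleaning uses NaOCl, I'd first suspect red dentin. NaOCl, especially with EDTA, damages the matrix so it can stain red without bacteria, most strongly near the wall. That would fit your irrigated groups disagreeing most, but needs checking with blanks.

You're also sampling different depths. Confocal fields near the wall see the best killing, while drilling to 500 µm includes protected survivors. Unweighed shavings add scatter, and percent red includes cells that were already dead. The gap is also small: 60 to 85% killing is 0.4 to 0.8 log, against 0.3 to 0.5 on your plates.

1. Before using any segments, reanalyse your images by distance from the wall. Both killing and background fade with depth, so distinguish red cocci from haze or rings around tubules.
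2. Check on spare infected dentin or culture whether methylene blue without light shifts the red/green ratio, since it can interfere with fluorescence.
3. Use the twelve as four each for saline, irrigation and the combination, which asks whether PDT adds anything. Use three per group only if PDT alone is essential. Leave one per group uninfected but fully treated, since saline controls miss irrigation damage. If they're still uncleaned, use saline and 17% EDTA without NaOCl.
4. Collect inner and outer dentin separately with sequential burs, roughly 0 to 200 and 200 to 500 µm. Neutralize any hypochlorite with 5% sodium thiosulfate first (this won't remove the background), weigh the shavings, disperse consistently and plate in triplicate for log CFU/mg.
5. Image the same depth bands at preset positions, with identical settings for the blanks.

If the blanks are clean and the readouts converge by depth, sampling explains it. Otherwise, lead with CFU, since PI only reports membrane damage and red blanks mean your percentages are confounded. Draft the abstract now around a reduction of under one log, with the depth results as exploratory.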